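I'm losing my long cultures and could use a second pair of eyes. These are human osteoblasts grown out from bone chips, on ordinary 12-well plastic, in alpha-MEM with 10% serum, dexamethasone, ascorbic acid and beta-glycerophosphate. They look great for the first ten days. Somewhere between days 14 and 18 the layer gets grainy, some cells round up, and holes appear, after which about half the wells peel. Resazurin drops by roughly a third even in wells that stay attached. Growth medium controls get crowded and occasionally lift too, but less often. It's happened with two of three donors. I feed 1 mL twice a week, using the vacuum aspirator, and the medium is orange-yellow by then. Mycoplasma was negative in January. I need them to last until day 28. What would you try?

My best bet is that crowded layers are exhausting their medium, then contracting and peeling. I'd tackle these in order:

1. Feed 1.5 to 2 mL three times a week. Orange-yellow medium suggests acid buildup, which could explain the rounding and lower resazurin.
2. Protect the sheet, which tears easily once rich in collagen. Coat with collagen I (5 to 10 µg/cm²), seed about 5,000 to 10,000 cells/cm², and induce near 80% confluence. Replace the aspirator with a pipette, leave about 200 µL behind, and add warm medium down the wall.
3. If you use 10 mM beta-glycerophosphate, drop to 2 to 5 mM. Graininess and death mainly in induced wells could reflect calcium phosphate precipitation.

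To separate these, run a troublesome donor with your current routine, better feeding and handling, and those improvements plus 2 mM beta-glycerophosphate. Around day 14, stain spare wells with live/dead dyes and alizarin red. Live cells in curling sheets point to adhesion, while dead patches under diffuse mineral implicate phosphate. Repeat the mycoplasma test too, since January's only covers the cultures tested then.

If they still lift, try fibronectin coating or 5% serum after confluence. If graininess persists, try replacing beta-glycerophosphate with sodium phosphate (pH 7.4), whose dose doesn't depend on each donor's alkaline phosphatase. Results vary between labs, and the 3 mM used for marrow stromal cells may not suit yours, so titrate in spare wells first. Plate spare wells and fix some at day 21 as insurance, and do resazurin on separate wells, since the extra medium changes can start tears.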